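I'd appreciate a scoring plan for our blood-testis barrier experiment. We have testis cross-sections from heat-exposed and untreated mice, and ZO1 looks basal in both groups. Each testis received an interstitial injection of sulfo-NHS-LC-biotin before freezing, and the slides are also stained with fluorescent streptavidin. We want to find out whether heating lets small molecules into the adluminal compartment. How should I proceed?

Score the sections you have. Whole-mount surface views become necessary when you infer network continuity from ZO1, whose breaks can be invisible edge-on. You injected a tracer, however, and sections show directly how far inward it traveled.

Code the slides, keep imaging settings constant, and use areas where interstitial labeling confirms delivery. For each mouse, divide the number of tubules with biotin beyond the ZO1 band by the number examined. Untreated testes should confine it to the interstitium and basal compartment. A higher fraction after heating indicates leakage.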